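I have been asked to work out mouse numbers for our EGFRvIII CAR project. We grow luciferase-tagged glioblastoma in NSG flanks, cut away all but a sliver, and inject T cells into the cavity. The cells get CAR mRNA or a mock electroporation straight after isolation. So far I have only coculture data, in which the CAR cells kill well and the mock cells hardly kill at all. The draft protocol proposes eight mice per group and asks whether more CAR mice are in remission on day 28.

Remission in this model doesn't require a CAR. Whatever they do in a dish, unexpanded mock cells injected onto a sliver of tumor can cure roughly 80–100% of mice. Even 95% against 85% would take about 140 per arm, so I'll demote day 28 to a secondary endpoint.

What I can use is timing. Transient CAR activity should fall in days 2–8, before mock regression gets going. My primary endpoint will be the change in log bioluminescence from the postoperative scan, with imaging on days 2, 4, 6 and 8. Each arm needs about 16(σ/Δ)² + 1 mice, with σ the standard deviation of that change and Δ the difference I want to detect. If Δ equals σ, that means 17.

I'll set a residual-signal cutoff for enrollment and include saline and irrelevant-CAR arms. Our product must separate early from both same-donor T cell controls.

I'll also propose five days of expansion, which should reduce background cures and graft-versus-host disease. The evidence for these rates is slim, and the window is only established for two doses of expanded cells. Before locking it, I'll pilot each donor for σ, CAR duration and the start of mock regression.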